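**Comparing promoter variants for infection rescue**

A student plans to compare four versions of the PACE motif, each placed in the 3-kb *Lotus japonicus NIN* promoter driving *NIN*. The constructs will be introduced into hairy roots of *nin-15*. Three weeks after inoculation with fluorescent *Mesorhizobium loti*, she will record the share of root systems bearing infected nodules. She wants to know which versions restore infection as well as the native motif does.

A complementation result reflects all the regulatory DNA in the construct as well as the motif under test. This matters when a null mutant such as *nin-2* needs a cloned cytokinin-element (CE) enhancer to make nodules. There, a trimmed enhancer can rescue and yet make PACE look essential for nodule formation, which a longer fragment supports without it.

The student, however, is using *nin-15*. This allele forms nodules on its own and is defective in infection, so her constructs need no CE fusion. She has no enhancer fragment whose length could mislead her.

The ordinary controls are enough. The intact 3-kb promoter should restore infection in nearly all root systems. A minimal-promoter construct sets the background, and because the allele is leaky, about one in six of those root systems should have infected nodules. She should count total and infected nodules separately and confirm in sections that fluorescence corresponds to bacteria inside.

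She should run the comparison as planned and judge each version's infection rescue against those two controls.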